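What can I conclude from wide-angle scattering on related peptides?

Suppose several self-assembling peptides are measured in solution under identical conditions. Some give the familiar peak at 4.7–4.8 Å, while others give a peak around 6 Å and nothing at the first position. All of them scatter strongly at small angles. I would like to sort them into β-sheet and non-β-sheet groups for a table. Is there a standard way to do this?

Those patterns sort your samples by packing, and both groups could consist of β-sheets. A diffraction peak requires constructive interference across a lattice, so the strand spacing can exist without appearing in the curve. A reflection around 6 Å may arise from sheets lying against one another more closely than the commonly quoted 8–12 Å.

Fill the secondary structure column from amide I infrared measurements. Use D₂O, remove trifluoroacetate because it absorbs in that region, and reproduce the scattering samples' concentration, acidity, counterion and age. Count a pronounced, narrow band at roughly 1620 cm⁻¹ as support for β-sheets, even with some disorder near 1650 cm⁻¹. Use cryo-electron microscopy alongside your small-angle data to establish whether the assemblies are fibrils.

Where both checks succeed, enter "β-sheet, altered packing" for the 6 Å samples. Where the band is absent, explore other structures. With X-ray data alone, enter "different packing, β-sheets not excluded."

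This behavior is well supported, though in only a few peptide families. Confirming the stacking interpretation for yours would take diffraction from oriented fibrils.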